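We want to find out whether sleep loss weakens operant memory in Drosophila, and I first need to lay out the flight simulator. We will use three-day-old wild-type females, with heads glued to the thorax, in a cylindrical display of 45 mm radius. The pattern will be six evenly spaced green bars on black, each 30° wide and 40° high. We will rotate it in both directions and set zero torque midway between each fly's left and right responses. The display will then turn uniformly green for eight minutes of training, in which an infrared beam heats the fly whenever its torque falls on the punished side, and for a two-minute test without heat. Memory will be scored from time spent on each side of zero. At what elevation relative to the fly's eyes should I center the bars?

My starting point is eye level, but I want to check whether that could bias zero torque, since any error there would carry into both punishment and scoring.

Would a higher or lower band give a cleaner turning response? Bars centered on the horizon span 20° above and below it, where flies respond strongly to horizontal motion. Their period is 360°/6 = 60°, far coarser than the roughly 5° spacing of the ommatidia, so I see no resolution problem. Moving them up or down only brings them nearer the torque meter or the display's edge.

Could gluing the head matter? A head fixed slightly nose-up or nose-down would see some of the rotation as roll. But that component reverses with the pattern, so the two responses should remain mirror images with the same midpoint. A sideways tilt could break the symmetry, but no common bar elevation would correct that.

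Sleep loss might weaken the optomotor response, yet an equal reduction in both directions also leaves the midpoint unchanged. If anything, it favors putting the bars where they drive turning well.

Could the bars then become a cue for heat? Flies can learn pattern elevation, but this display is uniformly green throughout training and testing, so no bar is ever paired with punishment. Their job ends once zero is set.

I would therefore center the bars at 0° elevation, level with the fly's eyes. With the head on the cylinder's axis, each should extend 45 mm × tan 20° ≈ 16.4 mm above and below eye level. I am confident in this conventional placement and expect clear responses in both directions.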